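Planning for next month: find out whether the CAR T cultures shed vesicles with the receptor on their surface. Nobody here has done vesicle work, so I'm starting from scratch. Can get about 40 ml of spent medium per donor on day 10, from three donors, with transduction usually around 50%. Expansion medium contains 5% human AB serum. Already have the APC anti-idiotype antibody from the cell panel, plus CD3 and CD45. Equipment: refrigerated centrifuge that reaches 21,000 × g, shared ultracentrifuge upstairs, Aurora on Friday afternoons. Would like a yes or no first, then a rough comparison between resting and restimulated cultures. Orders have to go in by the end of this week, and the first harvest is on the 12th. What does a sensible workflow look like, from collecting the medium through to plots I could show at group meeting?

I'd capture vesicles on beads and detect CAR with your APC anti-idiotype, which tolerates serum and is easy on the Aurora. This week, order magnetic CD63 or CD81 capture beads, PE anti-CD81, an APC isotype and 100 kDa concentrators. Arrange untransduced cultures from each donor and process them identically. They are your key negative, since antibodies can stain vesicles above isotype even without their target.

- Spin medium at 300 × g for 10 minutes, then 2,000 × g for 20. Freeze at −80 °C if needed.
- Pellet at 100,000 × g for 90 minutes at 4 °C and resuspend in 200 µl PBS. The concentrators are your fallback. Process unused complete medium identically, since serum contains vesicles.
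- On Thursday, capture 5, 20 and 50 µl overnight. On Friday, wash, stain for 45 minutes, wash twice and record 3,000 or more singlet beads.

A yes is CAR signal that rises with input and exceeds untransduced and medium controls. CD81 confirms capture and checks that untransduced loading is comparable. CD3 or CD45 supports T cell origin if it exceeds both medium and identically prepared vesicles from cells lacking them, such as HEK293. If only CAR is negative, blot the pellet for CAR-sized CD3ζ before concluding.

Next, replate equal viable cell numbers in fresh medium for 24 to 48 hours with or without plate-bound CD3/CD28, recording viability. Avoid anti-idiotype stimulation, as carryover could mask detection.

Show histogram overlays, the input titration and paired donor plots of median APC minus the matching untransduced value.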